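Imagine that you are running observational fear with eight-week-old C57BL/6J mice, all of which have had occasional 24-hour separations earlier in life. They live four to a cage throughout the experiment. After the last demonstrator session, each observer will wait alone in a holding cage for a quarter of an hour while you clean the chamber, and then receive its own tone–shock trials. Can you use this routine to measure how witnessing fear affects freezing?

You can. Remember when being alone costs you freezing: young C57BL/6J observers with this history freeze less, mainly during their own conditioning, if they are housed singly from the day before habituation until the test. That is about two days. Now look at our mice. They live with their cagemates and wait alone for just 15 minutes, and group-housed observers still show enhanced freezing after such a wait. Whatever explains the effect of longer isolation, this routine is fine. So use the holding cage, clean the chamber, and test as planned.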